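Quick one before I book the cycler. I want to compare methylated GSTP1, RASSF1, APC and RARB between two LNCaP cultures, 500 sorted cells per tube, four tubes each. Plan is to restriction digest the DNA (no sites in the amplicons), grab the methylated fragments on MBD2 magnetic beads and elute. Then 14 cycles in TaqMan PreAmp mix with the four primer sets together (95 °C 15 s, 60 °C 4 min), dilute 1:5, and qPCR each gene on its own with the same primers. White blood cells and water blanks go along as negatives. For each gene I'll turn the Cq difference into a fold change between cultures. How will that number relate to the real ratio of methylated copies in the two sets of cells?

Five hundred LNCaP cells contain roughly 1,000 to 2,000 copies of each locus. Some are lost during sorting and extraction, but similar fractional losses in both cultures cancel. Digestion leaves the amplicons intact, and even 20% overall recovery would leave hundreds of copies of a fully methylated gene, with sampling noise below about 10%.

At capture, unmethylated and sparsely methylated fragments wash away, while some densely methylated ones stay behind on the beads. A few nanograms of DNA should not saturate them. Recovery could differ if one culture had much sparser methylation per molecule, but two cultures of the same line should yield similar fragments unless one has had a demethylating treatment. The quantity carried forward is therefore the number of copies methylated enough to bind.

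Pre-amplification could distort this if the four targets competed for reagents. Fourteen cycles give at most about 16,000-fold amplification, or roughly 30 million copies per target. Primers at tens of nanomolar supply several hundred billion molecules each, so the reaction remains thousands of times short of exhaustion, and the four-minute step allows efficient annealing. Genes may still amplify unequally: 90% efficiency instead of 100% halves the yield over 14 cycles. That factor applies to the same gene in both cultures, however, and cancels. Dilution and transfer to qPCR likewise take the same fraction from every tube.

The fold change should therefore approximate the real ratio of methylated copies for each gene. It is 2 raised to the Cq difference, or the measured amplification factor in place of 2, with the lower Cq marking the culture with more copies. Twofold differences should be resolvable, whereas 20% may be lost in tube-to-tube scatter. A gene near the leukocyte background will give only a bound, and Cq values should not be compared between genes. The plan can go ahead as written.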